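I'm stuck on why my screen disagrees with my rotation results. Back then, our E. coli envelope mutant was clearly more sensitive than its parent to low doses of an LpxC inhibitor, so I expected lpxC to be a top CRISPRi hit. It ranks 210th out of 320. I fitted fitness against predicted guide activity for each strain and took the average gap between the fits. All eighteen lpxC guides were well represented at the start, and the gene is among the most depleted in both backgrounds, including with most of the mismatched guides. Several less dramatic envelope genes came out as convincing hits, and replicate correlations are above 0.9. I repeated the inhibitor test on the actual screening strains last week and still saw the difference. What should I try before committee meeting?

My best bet is that averaging hides a difference that only your weakest lpxC guides can reveal. A low inhibitor dose reduces activity only partly, whereas most of your guides deplete heavily in both strains. Once both hit the floor, the mutant can't look worse, and averaging across the curve dilutes any gap at the weak end. Your repeated inhibitor test and good replicates argue against a strain mix-up or a generally noisy screen.

I'd try these in order:

- For every gene, calculate mutant minus parent fitted fitness at zero predicted activity, or the lowest covered if no guides lie near zero. Don't force the fits through zero, since even the weakest guides can repress. Bootstrap 95% intervals for this and your average gap, including replicate variation, and report genes where either excludes zero as candidates.
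- Plot all eighteen guides, mutant fitness against parent fitness, and inspect the final raw counts. Counts near zero in both support saturation. Look for several weak guides falling further in the mutant, since one mispredicted guide can shift the fit.
- Check whether predicted activity tracks measured fitness. Poor predictions are the next likeliest problem, because they can flatten a real difference. If they're poor even in less depleted genes, compare each guide directly between strains, applying the same rule to every gene.
- Sequence an earlier time point if you saved one, since the strains may separate before the guides bottom out. If every guide still saturates in both, report lpxC as unresolved.
- Clone two or three of the weakest guides, a strong guide and a non-targeting control into both strains. Run triplicate growth curves across six to eight inducer concentrations, including none, and normalize to each strain's control. Expect weak guides to separate the strains and the strong one to impair both. This takes a week or two and is the experiment I'd prioritize. If uninduced cells are already sick, you need weaker guides.

If the strains still match at intermediate growth defects, the drug and knockdown probably differ biologically. An envelope mutant may simply admit more inhibitor or export less. Run rifampicin and vancomycin MICs alongside the growth curves: sensitivity to those too would make permeability plausible, though it wouldn't exclude a real lpxC interaction. Polarity on downstream secM and secA is another possibility, which you could test by complementing with a guide-resistant lpxC, expressed at a low level because excess is toxic.

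For committee, show the inhibitor result beside both scores and the guide plots for lpxC and one convincing hit. That makes your case even if the titration isn't finished.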